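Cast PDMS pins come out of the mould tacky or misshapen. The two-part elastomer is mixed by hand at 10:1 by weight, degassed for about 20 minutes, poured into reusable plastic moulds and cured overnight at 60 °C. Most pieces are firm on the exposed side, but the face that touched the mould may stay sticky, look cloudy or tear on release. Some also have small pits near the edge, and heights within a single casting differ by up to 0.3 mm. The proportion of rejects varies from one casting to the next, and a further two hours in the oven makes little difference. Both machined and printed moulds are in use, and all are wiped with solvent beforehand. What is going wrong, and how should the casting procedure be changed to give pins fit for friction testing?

Your moulds are most likely inhibiting the platinum cure, which extra baking rarely rescues. Resin prints are the main suspect, followed by residual solvent. Confirm by casting one mix in both mould types, wiped and unwiped.

- Use polished aluminium or machined acetal moulds, washed with detergent and thoroughly dried. If prints are essential, wash, UV cure and bake them at 60 °C for 24 to 48 hours, then test one.
- Mix for three minutes, scraping the cup, to prevent soft patches.
- Degas again after filling until bubbling stops, since the pits are probably trapped air.
- Level the shelf, check cavity depths and fill by weight to equalise heights.

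Keep your ratio and overnight cure, and demould cold. Discard tacky pins, because uncured silicone alters friction.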